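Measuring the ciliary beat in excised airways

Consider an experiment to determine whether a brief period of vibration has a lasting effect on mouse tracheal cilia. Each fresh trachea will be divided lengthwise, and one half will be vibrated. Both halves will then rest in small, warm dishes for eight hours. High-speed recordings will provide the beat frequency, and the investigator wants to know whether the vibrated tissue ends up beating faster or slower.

A hurried experiment in plain saline would find motionless cilia and might blame the vibration. Warm saline alone stops the beat within six hours. Serum-supplemented medium avoids this failure, but its expense and undefined components are unnecessary for measuring frequency.

A sufficient bath contains, per liter, 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose. Potassium sustains beating, while glucose prevents later slowing and belongs in any session longer than two hours. Fresh mouse trachea maintains its frequency in this solution for twelve hours, much as it does in complete medium. The supporting evidence is preliminary and applies to frequency in warm, small, static baths.

Dissect in the solution, hold both halves at 37.5 °C without added CO₂, and record at that temperature in about 100 µL. Expect even untreated tissue to speed up by roughly a third over six to twelve hours. The cause is unsettled, but the rise could easily be mistaken for stimulation. Keep both halves in salts and glucose, and judge the vibrated half against its untreated partner at the same hour.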